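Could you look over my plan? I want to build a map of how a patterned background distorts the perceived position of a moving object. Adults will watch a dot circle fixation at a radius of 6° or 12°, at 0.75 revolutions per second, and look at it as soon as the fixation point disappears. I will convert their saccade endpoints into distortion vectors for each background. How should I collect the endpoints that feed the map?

The usual approach is to pick a speed people can track and treat each endpoint as the perceived position. But saccades to revolving targets land inside the orbit even at easily tracked speeds. At 12°, expect to lose over a quarter of the amplitude, which your map would display as inward distortion.

Slow the dot first. Undershoot appears to follow linear speed, so start near 20°/s. Using f = v/(2πR), that is 0.53 rev/s at 6° and 0.26 rev/s at 12°. Pilot around this ceiling at both radii, matching once for linear speed and once for revolution rate. Keep a common ceiling if gain (amplitude divided by radius) is acceptable and agrees at matched linear speed; otherwise give each radius its own.

Intermix stationary trials on every background, blank the dot at saccade onset, and retain short saccades. Analyse direction separately, since the ceiling protects only amplitude. At 12°, expect saccades to aim about 80 ms behind the dot.

Even slow-target endpoints need not show perceived position. Present this as a map of saccade landing, and collect perceptual judgements before claiming more.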